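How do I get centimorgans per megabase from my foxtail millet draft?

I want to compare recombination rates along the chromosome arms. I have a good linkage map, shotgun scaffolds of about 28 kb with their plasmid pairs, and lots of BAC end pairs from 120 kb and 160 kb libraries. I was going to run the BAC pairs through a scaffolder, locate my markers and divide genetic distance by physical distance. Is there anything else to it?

Your denominator needs work first. Those BACs land four to six scaffolds apart, so adjacent scaffolds tend to enter different chains that run through each other's gaps. Lay those chains end to end and your megabases are inflated, making recombination look too low. Having lots of ends won't save you. I wouldn't count on a global position solver either, as insert lengths vary by about a whole scaffold.

You can probably get the missing shorter links without sequencing anything. Require two or more pieces of evidence for each join below.

1. Finish plasmid scaffolding, working upward in insert size. Unless that brings you close to BAC length, keep the BACs aside.
2. Find another collinear foxtail millet cultivar that was assembled independently. Don't reject it for being in thousands of pieces, because its breakpoints will mostly differ from yours. If there isn't one, 40 kb fosmid ends replace steps 3 and 4.
3. Align it to your draft, choosing minimum identity from the divergence in single-copy regions. Use dynamic programming to chain good hits into unique anchors, permitting small interruptions at polymorphic repeats.
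4. Link your scaffolds when they anchor one after another on the same scaffold of that cultivar. Adopt its order, orientation and rough gaps while keeping only your own bases.
5. Now run the 120 kb pairs, then the 160 kb pairs, and attach the results to your map.

Before dividing, check that the total span isn't far above genome size, estimated from your starting scaffolds plus leftover reads. Check that full-length cDNAs align whole to mapped sequence and that unplaced pieces are gene poor.

The track record here is slim, so inspect your plot of centimorgans against megabases for reversals and jumps. They may be rearrangements hidden by the borrowed order, although a conflict common to independent assemblies points toward the map. Your rates will remain approximate because some gap sizes come from the other cultivar.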